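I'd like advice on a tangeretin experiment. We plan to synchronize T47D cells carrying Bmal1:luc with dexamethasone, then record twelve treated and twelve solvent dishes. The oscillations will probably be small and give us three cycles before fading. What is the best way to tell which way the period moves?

Measure it five ways, since one estimate from three weak cycles may contradict another. That happens with nobiletin in MCF7 Bmal1:luc cells and is worth checking in T47D.

First, run an FFT-based rhythmicity test on each de-trended trace. Then calculate periods from a damped cosine and from the spacing of peaks, troughs, upward mean-crossings and downward mean-crossings. Report every tangeretin-minus-solvent difference with a Bonferroni-corrected permutation test.

A direction needs dependable rhythms in both groups and several significant differences sharing a sign. If any significant difference has the opposite sign, claim no direction.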